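A hasty reader, seeing a complex I mutant consume NADH despite an inhibitor, would call it active and resistant. It may be neither, since yeast preparations can contain NDH2, another enzyme that consumes NADH and ignores the inhibitor. Substrate disappearance adds up every reaction present, and misleads most when the intended one contributes least.

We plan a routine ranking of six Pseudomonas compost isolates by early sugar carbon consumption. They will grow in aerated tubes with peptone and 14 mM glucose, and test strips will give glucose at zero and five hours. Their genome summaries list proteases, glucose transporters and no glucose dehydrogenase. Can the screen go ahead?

The parts match as follows.

- Falling glucose corresponds to falling NADH.
- Carbon uptake, like complex I activity, is the quantity wanted.
- Oxidation to extracellular gluconate, like NDH2 activity, could remove the same substrate.
- An isolate living on peptone while oxidising glucose would resemble the inactive mutant, scoring well with almost no sugar uptake.

The remedies differ. Enzymologists can switch to a substrate that NDH2 cannot use, whereas this question concerns glucose itself, so the product must be counted.

Amend the screen first. In Burkholderia, gluconate can reach 30–90% of supplied glucose before being used, despite no glucose dehydrogenase being annotated. These isolates may behave differently, but their summaries cannot establish that. Measure glucose, gluconate and any 2-ketogluconate in starting medium and successive supernatants, then rank the isolates by six times the decrease in the summed concentrations.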